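Morphology number is meant to summarise the shape of a fungal pellet by combining its roundness with the solidity of its outline. As a stunted mutant recovers, however, pellets can become both rounder and more ragged. The score stays put while both ingredients change.

Measuring standard brain compartments likewise understates how much male and female fruit flies differ, since the strongly male-enlarged regions don't follow those boundaries. Both summaries lose information by lumping together things that behave differently.

**Exercise**

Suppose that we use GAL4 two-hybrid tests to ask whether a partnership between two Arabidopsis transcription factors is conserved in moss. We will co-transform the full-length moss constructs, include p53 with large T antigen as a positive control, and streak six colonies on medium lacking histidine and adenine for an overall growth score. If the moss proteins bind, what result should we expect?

**Solution**

One score is standing for many separate individuals, so a strong response in a few could be rated as little or nothing. The colonies are the components here, like the shape measurements or brain regions, with the added difficulty that the informative ones may never be picked.

Six blank streaks are quite possible, and would suggest, wrongly, that moss lacks the partnership. Limited evidence shows that true partners can switch on the reporters in just 5–20% of co-transformants. Across that range, six colonies all fail between a quarter and three quarters of the time, however well the positive control grows.

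Since a negative would matter, patch 100 colonies individually, with 100 of each empty-vector control. Include X-α-Gal, and record the fraction of viable colonies that grow and turn blue. A repeatable excess over the controls counts as an interaction even when most colonies fail. Report 0/100 as "not detected".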